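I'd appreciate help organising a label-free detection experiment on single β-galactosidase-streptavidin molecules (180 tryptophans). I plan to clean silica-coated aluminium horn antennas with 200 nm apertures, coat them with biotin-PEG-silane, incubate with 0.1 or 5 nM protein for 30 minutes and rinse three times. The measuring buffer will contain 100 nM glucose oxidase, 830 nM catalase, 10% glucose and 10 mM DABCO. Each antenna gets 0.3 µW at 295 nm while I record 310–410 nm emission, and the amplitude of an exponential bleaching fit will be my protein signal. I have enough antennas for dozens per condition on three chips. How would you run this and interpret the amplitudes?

If convincing decays proved not to be the target protein, the unseen source would be something else that fades under ultraviolet light. Glucose oxidase and catalase both contain tryptophan. In a volume of roughly 10 attolitres, however, there would be only about five catalase molecules and less than one oxidase, both partly quenched by their cofactors. Diffusion replaces them far faster than they bleach, so they add a steady offset and noise.

A false decay requires immobile material, such as adsorbed enzyme or surface contamination, rivalling 180 tryptophans. That would take several stuck enzymes per aperture, which is unlikely on clean, well-passivated silica. Aluminium background should be mostly steady at 0.3 µW, with the silica limiting corrosion.

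The experiment should therefore work. Each antenna should be located with minimal ultraviolet exposure, recorded from shutter opening in fresh buffer, and fitted with an exponential plus a constant. Identically treated antennas without target protein define the zero-amplitude distribution. At 0.1 nM, a population just above that distribution is the candidate single-molecule signal, especially if many antennas are empty. At 5 nM, larger, broader amplitudes indicate multiple occupancy. Counts remain approximate because enhancement varies with position, and 180 tryptophans will fade smoothly instead of in one step.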